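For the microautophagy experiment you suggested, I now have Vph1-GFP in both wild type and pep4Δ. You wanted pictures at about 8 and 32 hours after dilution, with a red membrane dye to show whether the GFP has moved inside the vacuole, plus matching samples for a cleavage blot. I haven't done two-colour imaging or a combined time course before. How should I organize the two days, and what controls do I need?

I'd dilute both strains at 8 am, so that sampling falls at 4 pm on both days, and take images and blot samples from the same flasks.

1. Dilute overnight cultures to OD 0.2 in 30 ml medium. Include an untagged strain.
2. On day one, at 2 pm, label 1 ml with 20 µM FM4-64 for 20 minutes at 30°C. Wash twice and chase for 90 minutes, shaking in the dark. Use that culture's cleared spent medium throughout, since fresh medium would refeed the cells.
3. On day two, label wild type at 12:30 and chase for about 3 hours, because delivery slows near stationary phase. pep4Δ can be slower still, so pilot 3, 4 and 5 hours beforehand. If it needs longer, start it earlier alongside a second wild type sample. If red edges and dots persist, locate vacuoles by DIC.
4. At 8 and 32 hours, harvest 5 OD units per flask into cold 10% TCA, pellet and freeze.
5. Image live cells in DIC and sequential green and red channels, keeping settings fixed and collecting at least 100 cells per sample.
6. Run everything on one anti-GFP blot with a total protein stain.

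Use unstained Vph1-GFP and stained untagged cells to check bleed-through, and unstained untagged cells for autofluorescence. Rehearse with these beforehand. Blue light also excites FM4-64, so choose a bandpass GFP emission filter.

Expect mostly rings at 8 hours. By 32 hours, wild type should show luminal GFP and more free GFP near 27 kDa. In pep4Δ, cleavage should be largely absent, although undigested GFP vesicles may accumulate inside the vacuole.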